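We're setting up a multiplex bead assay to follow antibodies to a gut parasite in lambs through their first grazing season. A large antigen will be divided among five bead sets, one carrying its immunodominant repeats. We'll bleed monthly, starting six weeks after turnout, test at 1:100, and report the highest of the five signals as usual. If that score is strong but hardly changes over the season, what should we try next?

Before collecting anything new, consider what is thrown away when you keep only the top reading of a set. Once one member gets high and stops, it supplies the answer every time, and gains among the runners-up vanish from the record.

Your lambs will have had six weeks to respond to the repeats before the first bleed. That bead set could already be at its limit, while antibodies to the other regions are just beginning. You would then miss a response that broadens all summer. The evidence for this pattern is limited and comes from human antibody arrays, so treat it as a possibility to test on your beads.

Go back to the five separate signals, normalise them and take logs. Within each lamb, correlate every pair across months, then average over pairs and lambs. Plot them as well, and see whether the raw repeat signal is at the top of the assay's range. If all five are level, the scoring isn't responsible. If the repeats stay high while others climb, the maximum is hiding change. In that case, score every bleed as the mean of all five log signals, repeats included.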